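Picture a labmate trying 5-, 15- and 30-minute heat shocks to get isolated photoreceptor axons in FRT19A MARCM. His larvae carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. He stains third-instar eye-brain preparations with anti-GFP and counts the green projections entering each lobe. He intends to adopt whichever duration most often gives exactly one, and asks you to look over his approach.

Green projections in these preparations arise both from clones and from Bolwig's nerve, which stains despite Tub-Gal80. A lobe with exactly one may therefore have no clonal axon, and his criterion could favor a shock that rarely makes clones.

He should image each disc and stalk with its lobe, and discount the nerve, which crosses the disc from the mouth hook side and lacks cell bodies there. He should then choose the duration that most often gives isolated axons traceable to GFP-positive cell bodies in the disc.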